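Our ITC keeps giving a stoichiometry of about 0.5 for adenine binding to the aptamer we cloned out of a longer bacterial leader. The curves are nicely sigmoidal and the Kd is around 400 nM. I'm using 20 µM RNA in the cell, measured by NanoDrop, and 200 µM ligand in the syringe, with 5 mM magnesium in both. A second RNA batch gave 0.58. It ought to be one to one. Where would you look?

Most likely only about half of your RNA is folded to bind. I'd check these in order.

1. Look for dimers or misfolds on a native gel. Refold at 2 to 5 µM by heating and snap-cooling, add magnesium, warm to 37 °C for 20 minutes, then concentrate and retitrate.
2. Check the RNA concentration, since NanoDrop's generic factor is approximate. Hydrolyse an aliquot and use summed nucleotide extinction coefficients.
3. Measure the adenine at 260 nm (about 13,400 per M per cm), because an overstrength stock lowers n.

If n stays low, check for truncations on a denaturing gel, then revisit your boundaries. A shortened P1 or leftover flanking sequence can favour another fold, so strengthen P1 or trim the flanks. Compare n for several closely spaced ends, even if the first trim fails, since a nucleotide or two can sometimes change folding in ways prediction misses. Your Kd should hold if the adenine concentration is right.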